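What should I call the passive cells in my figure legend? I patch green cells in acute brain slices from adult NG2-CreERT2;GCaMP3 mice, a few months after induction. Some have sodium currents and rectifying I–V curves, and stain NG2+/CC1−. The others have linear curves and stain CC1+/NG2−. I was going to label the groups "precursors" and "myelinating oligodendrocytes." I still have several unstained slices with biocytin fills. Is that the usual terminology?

Your first label is fine. For the second group, use "differentiating (putatively premyelinating) oligodendrocytes," and say that you picked the cells by live GCaMP3 fluorescence.

The way you found them matters most. In this line, the signal fades as oligodendrocytes mature. Your slices may contain plenty of labeled myelinating cells, but those are hard to see, so your pipette goes to the less mature ones. Expect most of your passive cells, possibly nearly all, to lack myelin basic protein (MBP), even months after induction. A linear curve and CC1+/NG2− staining do not argue otherwise, since both appear before sheaths do.

Your spare slices can settle it cell by cell. Stain them for MBP along with CC1 and NG2, spreading the markers over different cells if necessary. Give the antibodies time to get in, for example with four nights in primary and 1% Triton. Before scoring any cell as negative, make sure that the myelin around it has stained at that depth.

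Next, take confocal stacks at about 0.3 µm spacing and step through them. Avoid scoring from projections, where neighboring myelin can appear to belong to the fill. Ramified branches without MBP indicate a premyelinating cell. If a filled process runs into an MBP+ sheath, call that cell myelinating, regardless of how you found it.

I would also run anti-GFP on fixed sections and compare the stages there with the ones you patched. If myelinating cells show up only with amplification, that supports a bias in your live selection. It is worth checking because the evidence for fading is qualitative, comes from one reporter system, and has no established mechanism. Do not extend it automatically to other indicators.

Finally, avoid concluding that your tissue has few myelinating cells. To record those, choose a reporter that you have verified stays bright in them.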